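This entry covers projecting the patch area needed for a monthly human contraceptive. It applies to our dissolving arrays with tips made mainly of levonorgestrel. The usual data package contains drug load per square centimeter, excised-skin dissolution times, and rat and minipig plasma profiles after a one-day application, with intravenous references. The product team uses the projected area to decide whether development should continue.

1. Establish wear time in live minipigs before calculating area, comparing 24, 48 and at least 72 hours. Drug-rich, poorly soluble tips may remain attached for days despite good rat and bench results, so premature removal can inflate the projected area enormously.
2. Use the briefest tolerated application after which tips are gone, leftover drug has leveled off and plasma levels persist. Together, these indicate a depot.
3. Divide the required dose by the product of load per area and that application's plasma-derived absorbed fraction. Mark the result provisional, because human skin may release tips sooner and monthly coverage needs separate confirmation.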